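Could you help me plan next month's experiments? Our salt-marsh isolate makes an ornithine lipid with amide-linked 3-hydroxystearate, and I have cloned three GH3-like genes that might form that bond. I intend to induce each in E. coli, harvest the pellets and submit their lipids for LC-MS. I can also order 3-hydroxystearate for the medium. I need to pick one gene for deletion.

Lyse those pellets and run reactions first. The right gene may produce nothing detectable during growth, and feeding may fail because E. coli turns imported fatty acids into acyl-CoA.

Give each crude lysate, including an empty-vector control, ornithine, 5–10 mM ATP, 10 mM MgCl₂ and free fatty acid dispersed in Triton X-100. After an hour at 30°C and pH 8, extract for LC-MS.

Order plain stearate and palmitate too, and test each acid separately. Evidence on preferences is limited, but your hydroxy acid could barely register with an enzyme that handles these well.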